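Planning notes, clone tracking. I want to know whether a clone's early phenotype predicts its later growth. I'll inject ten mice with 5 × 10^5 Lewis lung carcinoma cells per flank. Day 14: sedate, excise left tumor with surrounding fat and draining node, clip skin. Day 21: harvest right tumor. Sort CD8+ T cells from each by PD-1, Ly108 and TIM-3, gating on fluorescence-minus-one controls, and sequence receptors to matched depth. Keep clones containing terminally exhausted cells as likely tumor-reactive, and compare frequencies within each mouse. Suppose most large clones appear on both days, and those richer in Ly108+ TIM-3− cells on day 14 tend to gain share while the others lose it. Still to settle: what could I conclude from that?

I'm using the left tumor as a stand-in for the right on day 14, so I first need their repertoires to be similar. They share antigens and a circulating T-cell pool, which should make large clones reasonably concordant. If I recover roughly 10,000 cells, a 1% clone contributes 100, with about 10% counting error, well below a twofold change. A five-cell clone gives almost no usable phenotype. Side-to-side differences add noise, and a few mice with both tumors harvested on day 14 would measure it.

Could surgery spread antigen and prime a new wave? Priming, expansion and trafficking take roughly five to seven days, almost my entire window, whereas established clones dividing every day or so already number hundreds or thousands of cells. Both tumors have also been shedding the same antigens for two weeks, and I'm removing one antigen source with its draining node. Newcomers would need to occupy half the repertoire to halve existing shares, which fits poorly with most large clones appearing on both days. Even then, simple dilution would lower existing clones proportionally, without sorting them by Ly108 phenotype.

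Share is also different from cell number. If the total infiltrate triples, a clone whose share halves has still grown by 50%. That limits my wording but preserves the ranking. I'd reconstruct each clone's frequency by weighting the sorted fractions by their actual sizes, and define eligible clones on day 14 so that the outcome doesn't determine inclusion.

I'd conclude that, among large, likely tumor-reactive clones, a greater Ly108+ TIM-3− fraction predicts better relative expansion over the following week in this model. That fits progenitor-like exhausted cells sustaining a clone while more terminally differentiated clones fall behind. It doesn't prove causation or antigen specificity, or separate local division from survival and recruitment.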